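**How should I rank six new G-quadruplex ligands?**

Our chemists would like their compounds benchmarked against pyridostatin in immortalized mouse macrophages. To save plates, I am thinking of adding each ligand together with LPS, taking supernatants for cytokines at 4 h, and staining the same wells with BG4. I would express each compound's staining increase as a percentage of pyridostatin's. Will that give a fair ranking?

Your denominator could be close to zero. Pyridostatin's BG4 increase is known to disappear with simultaneous LPS in one immortalized mouse macrophage line, even while cytokine secretion collapses. Your new ligands may or may not share that behavior, so you could end up ranking their sensitivity to LPS.

Spend the extra plate on unstimulated cells. Choose each dose by viability with LPS present, starting pyridostatin at 25 µM, that line's ceiling with 200 ng/ml LPS. Then run vehicle, ligand, LPS and both for 4 h, in three independent experiments. Pyridostatin alone must raise the signal, and if it doesn't, check the compound, dose and stain.

From the unstimulated wells, calculate:

Relative response (%) = 100 × (ligand signal − its vehicle signal) / (pyridostatin signal − its vehicle signal).

This compares stabilization at the chosen doses, and does not establish why cytokines fall. Report each co-treatment against LPS alone as well, whether raised or flat. Give the chemists the ranking from unstimulated cells, with cytokine suppression in a separate column.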